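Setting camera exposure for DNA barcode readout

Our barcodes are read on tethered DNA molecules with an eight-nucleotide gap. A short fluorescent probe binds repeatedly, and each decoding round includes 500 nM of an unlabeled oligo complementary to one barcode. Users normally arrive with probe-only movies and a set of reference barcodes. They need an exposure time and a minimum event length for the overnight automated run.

Settings usually come from probe-only dwells, but complementary oligos can shorten these markedly without a toehold, so real events get discarded.

1. Titrate matched and mismatched oligos separately from zero to 600 nM, because their effects differ.
2. Measure dwell, frequency and total localizations with fast frames, because signal can fall through both briefer and rarer visits.
3. Set exposure and minimum event length well below the shortest mean dwell at 500 nM, so most visits register.
4. Recheck in your own buffer, because findings vary among labs.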